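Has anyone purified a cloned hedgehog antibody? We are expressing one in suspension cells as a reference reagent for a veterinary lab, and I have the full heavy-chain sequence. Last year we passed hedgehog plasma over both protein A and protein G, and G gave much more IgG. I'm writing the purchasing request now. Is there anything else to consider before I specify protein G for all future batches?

A plasma yield adds together the contributions of every subclass present, so it can hide one that binds protein A well. Your clone might be such a case. Black flying fox IgG1 is a precedent, since the recombinant form purifies on both resins while flying fox serum prefers G. Establish your clone's subclass, then check its protein A and G contact residues at the CH2–CH3 junction against human IgG1. If the A site is mostly conserved, try a small column before ordering. Alignment cannot guarantee binding, so check whether heavy chain moves into the eluate or remains in the flow-through.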